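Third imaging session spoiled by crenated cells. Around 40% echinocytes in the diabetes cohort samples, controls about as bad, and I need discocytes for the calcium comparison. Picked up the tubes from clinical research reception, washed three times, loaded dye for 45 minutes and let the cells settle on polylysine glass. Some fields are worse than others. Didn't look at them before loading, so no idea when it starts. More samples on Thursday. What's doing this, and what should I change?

My best bet is the surface, made worse by washing away albumin. Red cells in protein-free buffer crenate readily on glass, and patchy polylysine would explain why fields differ. Equally affected controls point to handling rather than diabetes.

For Thursday, add 0.1% BSA to the washes and imaging buffer, going up to 0.5% if needed, since too much produces cups. Let the cells settle for ten minutes in a polymer-bottom chamber or on glass blocked with 1% BSA for 30 minutes. Keep it covered, because evaporation also crenates cells. They will be loosely attached, so add solutions gently. If you need adhesion for perfusion, use the least polylysine that holds them, rinse it well and add BSA after attachment.

The next suspect is time at reception, since ATP depletion makes echinocytes and can raise calcium. Ask for draw times and a call on arrival, and aim to start within two to four hours in both groups. Less likely are the buffer and loading. Check for 290 to 300 mOsm/kg and pH 7.4 at working temperature, include 5 mM glucose, and keep DMSO near 0.1% with minimal Pluronic.

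Before Thursday, take one fresh control through the procedure, looking on arrival, after washing and after loading. Use a blocked chamber, as a plain slide can create the artifact. Then split the loaded cells between your current setup and the new one. Spikes only on polylysine implicate the surface, while earlier spikes identify the step responsible. If they appear during loading, compare dye, vehicle and buffer alone. Check Thursday's tubes on arrival too, in their own plasma, where crenation would point to storage.

If cells still crenate on the day, try 0.5% BSA, which often reverses early echinocytes within minutes. As a last resort, analyze only discocytes using a preset shape rule and report the excluded fraction per group, because this may remove the very cells with high calcium.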